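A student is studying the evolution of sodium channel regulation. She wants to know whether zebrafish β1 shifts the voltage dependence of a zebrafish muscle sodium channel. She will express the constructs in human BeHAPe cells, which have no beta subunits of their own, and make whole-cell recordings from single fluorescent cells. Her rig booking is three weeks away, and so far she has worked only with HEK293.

Question 1. What must she begin well before transfecting, and why?

She must make conditioned medium, because fresh medium provokes blebs on BeHAPe cells and these can block gigaohm sealing. A culture in IMDM with 10% serum is kept for a week beyond confluence. Its medium is then filtered at 0.22 µm and stored at 4°C.

Question 2. How can she obtain single cells without her customary trituration?

Shear also causes blebs, so a 10 µm nylon mesh should do the work. On the eve of recording, 24 hours after transfection, she releases the cells with Versene, washes and suspends them in conditioned medium, and sieves them at once. With very little pipetting, she plates them sparsely in the same medium.

Question 3. Why does she need many dishes?

Morphology holds for only about 30 minutes in bath solution, so each dish may give one recording. Even with these precautions, sealing may be difficult. The supporting observations are qualitative and come from a single laboratory, so she should check for smooth membranes and practise sealing with her own constructs.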